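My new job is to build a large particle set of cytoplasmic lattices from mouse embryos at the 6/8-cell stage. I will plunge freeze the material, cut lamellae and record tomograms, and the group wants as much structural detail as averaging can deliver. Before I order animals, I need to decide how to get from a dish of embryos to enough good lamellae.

Particle supply is my constraint, and whole embryos milled by hand would starve me of it. Dissociation preserves the lattices, permits automated milling and gets more lamellae from every embryo.

The habit I must drop is 7.5% each of DMSO and ethylene glycol. Single blastomeres need only 2.33% each, and flawless ice would never warn me of the surplus. Prepared this way, they show better contrast than intact embryos. I can't credit the dose for certain, as milling and microscope hardware may do much of the work.

So I'll strip the zona, trypsinize (0.5%, 1 mM EDTA, 37°C, 2 minutes at most), rinse in 4% BSA with 0.5 mM EDTA, and disperse with a 50 µm pipette. Two 3-minute KSOM baths follow, at 1.75% and then 2.33% of each protectant. I'll spread the cells, blot for 6 seconds and have them frozen about 10 minutes after dissociation begins, at the latest.

The recipe is proven with CD-1 mice, 200-mesh gold R2/2 grids and the Leica EM GP2, so I'll use those.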